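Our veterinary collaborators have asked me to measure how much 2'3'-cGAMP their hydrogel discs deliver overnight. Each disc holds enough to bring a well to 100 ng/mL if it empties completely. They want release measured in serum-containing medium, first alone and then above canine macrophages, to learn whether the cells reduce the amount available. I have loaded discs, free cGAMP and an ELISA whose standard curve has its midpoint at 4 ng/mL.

A quick run in everyday FBS would make the discs look poor, because the serum's soluble ENPP1 would destroy cGAMP as it emerged. I'll use 10% charcoal-stripped FBS. I wouldn't guess that a treatment for removing small lipophilic compounds would help, but keeping bulk protein does not mean keeping every enzyme active, and stripped serum can fail to hydrolyze cGAMP. Without cells, most of what comes out should still be there tomorrow.

That expectation comes from one commercial serum, and the cause is unsettled. My own check will be free cGAMP at 100 ng/mL in medium alone. If much of it vanishes, I'll try another lot before judging the discs.

I'll wash the macrophages thoroughly into the new medium. Both discs and free cGAMP will be tested with and without them, and a known ENPP1-expressing line will serve as the positive control. Extra macrophage wells will get an ENPP1 inhibitor 30 minutes beforehand. I won't put it everywhere, as that would hide the cellular effect. I'll draw samples at the start and at 20 hours.

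For the ELISA, expected concentration over curve midpoint gives 100 / 4, or 1:25. That applies to free cGAMP at the start, and equally to its cell-free and fully inhibited endpoints. Disc wells and uninhibited cultures get 1:25 and 1:5, because release may be incomplete and macrophages can express ENPP1.

From the free cGAMP wells, I'll calculate recovery as final over initial concentration, then macrophage-dependent loss as 1 − (recovery with macrophages / recovery without). Provided cell-free recovery is near one, the fraction released is simply the cell-free disc concentration divided by 100 ng/mL. Before blaming macrophage ENPP1 for a shortfall, I need inhibitor rescue and confidence that no old serum remained.

None of this stability extends to dog blood. Any later blood samples must be drawn straight into an ENPP1 inhibitor.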